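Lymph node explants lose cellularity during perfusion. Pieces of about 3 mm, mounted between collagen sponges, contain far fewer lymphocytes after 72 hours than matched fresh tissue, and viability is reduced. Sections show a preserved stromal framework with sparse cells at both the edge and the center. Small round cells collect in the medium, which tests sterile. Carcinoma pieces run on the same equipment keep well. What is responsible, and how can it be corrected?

The lymphocytes are most likely migrating out and being washed away, because collagen sponges retain them poorly. They are motile and loosely held, and cutting opens the sinuses, whereas carcinoma cells are anchored to each other and to matrix. Round cells in sterile medium fit this, and hypoxia alone would leave a dead center with a populated rim. Apoptosis probably contributes too, since lymphocytes, particularly germinal center B cells, die quickly when their survival signals are diluted.

For the next run, replace the sponges with agarose, which keeps more cells in the tissue and improves viability. Embed four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C, let it set and mount the gel in the chamber. Keep the capsule where possible and avoid compression. Keep perfusing to supply oxygen and nutrients. With a syringe pump and 10 mL of medium, alternately infuse and withdraw 3 mL at 1 mL/min, pausing five seconds between strokes. The gain may vary between rigs, so compare sponges and agarose against fresh tissue and a static control from the same node, measuring viable cells per milligram of starting tissue.

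To separate escape from death, count the cells in the medium daily and stain for CD45, CD3, CD19 and viability. Digest any sponges with collagenase as well, because lymphocytes crawl into them. Plenty of live lymphocytes outside the tissue indicates egress, while poor total recovery with widespread cleaved caspase-3 in 24-hour sections indicates death in place.

If death dominates, shorten the time to mounting, recirculate a smaller volume and change only half the medium at once. You can try BAFF at 50 to 100 ng/mL for B cells, but expect little from IL-7 at 5 to 10 ng/mL for T cells over three days. Germinal center cells generally need CD40 ligand, which will also alter activation readouts. I wouldn't rely on FTY720, since escape from cut surfaces need not depend on S1P.

Should retention remain poor, reduce the flow, culture 1 to 2 mm pieces on inserts at the air-liquid interface or finish at 24 to 48 hours. Analyze the escaped cells too, as selective loss can masquerade as a treatment effect.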